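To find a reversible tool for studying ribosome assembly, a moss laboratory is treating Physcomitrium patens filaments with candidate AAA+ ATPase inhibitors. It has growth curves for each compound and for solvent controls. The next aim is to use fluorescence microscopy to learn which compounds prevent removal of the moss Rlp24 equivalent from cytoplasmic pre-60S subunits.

Suppose treatment adds an amount G to a reporter's particle-bound cytosolic pool while its free pool loses L. The microscope registers G − L. Because L cannot exceed what was initially present, a low starting signal protects against cancellation.

The direct substrate may lack that protection. Arabidopsis RPL24C-YFP is abundant in the cytosol and declines there when release is blocked, although its yeast and human equivalents accumulate. A screen for substrate brightening could therefore reject useful compounds.

Choose a nucleolar factor released after the substrate, beginning with a moss version of YFP-NOG1-1. Check that untreated cytosol is nearly dark and that leptomycin B retains the fusion in nuclei. Image treated and solvent samples over time at fixed settings, subtract background from mean cytosolic intensity, and flag gains beyond control variation.

Plant evidence is limited, and the release order is borrowed from yeast, so verify each hit. Mass spectrometry of gradient-purified cytosolic 60S particles, normalized to total signal, should show more of the Rlp24, Nog1 and Bud20 equivalents.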